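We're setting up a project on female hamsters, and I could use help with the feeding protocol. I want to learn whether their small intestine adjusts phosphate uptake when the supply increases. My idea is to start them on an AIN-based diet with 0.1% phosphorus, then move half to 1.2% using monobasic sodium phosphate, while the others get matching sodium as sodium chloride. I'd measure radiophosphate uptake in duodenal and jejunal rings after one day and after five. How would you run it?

The main change I'd make is to add a high-phosphate diet with the same pH as your control. Monobasic phosphate brings acid into the food whatever species eats it, and sodium chloride doesn't imitate that. Your two groups would differ in both respects.

This matters because rats moved abruptly onto such food can take up more phosphate, the opposite of the expected adaptation, possibly in response to the acid. When all their diets are at pH 7.2, jejunal vesicles show no rise. The picture is mixed across laboratories, however, and female hamsters could respond differently in either segment, so you need your own comparison.

1. Make three foods from one lot of base: your control, your monobasic diet and a blended diet. For the blend, add 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram to reach 1.2% phosphorus. For an optional 0.6% level, the amounts are 18.9 g and 8.1 g.
2. Total the sodium and potassium in each recipe. The richer blend contributes close to 2% potassium, which your sodium chloride control doesn't cover, so have the formulator allow for both ions.
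3. Stir equal weights of the finished foods into equal volumes of water, wait the same time, and measure pH. Aim for 7.2 in both the control and the blend, and adjust the formulation if they disagree.
4. If the monobasic diet's pH differs, as I'd expect, feed small groups all three diets side by side. Switch them on the same day, keep access to food identical, and record intake.
5. Sample at the same hour on days one and five, with every diet represented in each assay run.
6. Compare each high-phosphate group with the control, separately for duodenum and jejunum. The blend may give the same answer as the monobasic salt, so keep both until you have seen the data.

Where uptake rises on the matched food as well, credit phosphate. Where it rises only on the monobasic food, describe an effect of the NaH2PO4 diet, and use the matched diets for your main study.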